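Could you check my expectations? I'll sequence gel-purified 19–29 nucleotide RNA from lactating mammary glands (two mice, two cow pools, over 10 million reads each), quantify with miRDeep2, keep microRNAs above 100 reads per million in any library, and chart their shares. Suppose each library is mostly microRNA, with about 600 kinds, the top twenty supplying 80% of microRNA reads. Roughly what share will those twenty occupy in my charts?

Let's put a million microRNA reads on the board. The top twenty take 800,000, leaving 200,000 among about 580 others. Our concern is whether the cut-off discards enough of that tail to inflate the leaders' share when we rescale the chart.

We can bound this by pretending that all 580 are discarded, each carrying the maximum 100 reads. We would lose 58,000 reads, and the twenty would occupy 800,000 out of 942,000, or about 85%. That overstates the loss, because the tail averages about 345 reads per kind, so some must pass, while many that fail will sit far below 100. If, roughly, 400 kinds fail at 20–40 reads each, we lose only 1–2%.

Calculating reads per million from all library reads would raise the effective threshold somewhat, but your libraries are mostly microRNA, so the effect stays small. Keeping anything that passes in any library reduces the loss further.

So we should expect the top twenty to occupy about 80% of each chart, most likely 81–82% after rescaling. The filter may remove most of the names, but it removes very few of the reads.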